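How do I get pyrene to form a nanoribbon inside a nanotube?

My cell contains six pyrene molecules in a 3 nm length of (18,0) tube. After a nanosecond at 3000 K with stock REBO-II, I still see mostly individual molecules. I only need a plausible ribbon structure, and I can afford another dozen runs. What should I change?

The usual shortcut is to remove hydrogen or slash its binding energy. That unblocks fusion, but uncapped edges tend to close into cages or inner tubes. Aim for a moderate C–H bond of around 3.8 eV: replace the attractive exponent, 1.4344 Å⁻¹, with 1.54, and let freed hydrogen stay and reattach. Spend eight runs on 1.50 through 1.57, spaced by 0.01, as the workable range is slim. Pick a flat product with many hexagons and roughly 0.3 bound hydrogens per guest carbon. Go higher if hydrogen-rich pieces linger, and lower if bare edges curl.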